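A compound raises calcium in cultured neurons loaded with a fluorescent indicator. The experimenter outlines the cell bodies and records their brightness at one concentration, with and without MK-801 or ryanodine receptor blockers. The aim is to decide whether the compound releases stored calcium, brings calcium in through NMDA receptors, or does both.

A trace reports only the pixels outlined. Cell bodies are rich in ryanodine-sensitive stores, while NMDA receptors concentrate on dendrites. Hence a somatic rise can ignore MK-801 and vanish under store blockade despite substantial influx, probably in neurites.

It follows that you must sample more widely. Calculate background-subtracted ΔF/F₀ separately for somata, neurites, and all cellular area under each blocker. Use several concentrations, since somata may reveal influx only at higher ones. Check any negative result with ⁴⁵Ca uptake, subtracting blocker-only controls. Evoked uptake that MK-801 prevents implicates NMDA receptors, whatever the somata show.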